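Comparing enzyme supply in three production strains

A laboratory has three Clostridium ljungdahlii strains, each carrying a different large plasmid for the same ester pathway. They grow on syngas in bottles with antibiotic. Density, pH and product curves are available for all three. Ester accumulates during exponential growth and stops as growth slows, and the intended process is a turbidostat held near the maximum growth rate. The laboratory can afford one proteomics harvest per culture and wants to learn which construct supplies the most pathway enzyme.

A harvest should represent the cells while they are doing the work of interest. In batches that keep producing after growth, an exponential sample can mislead, because strains that start alike may diverge and plasmid expression may decline despite selection. A single harvest then belongs in early stationary phase. Here, however, the ester forms only during growth, and the process keeps the cells growing. The customary mid-exponential harvest is the right one.

1. Use the existing curves to choose a density in the middle of each strain's exponential range. The strains may reach it at different times.
2. Grow three cultures of each, with the same antibiotic concentration and pH regime and with ample gas.
3. Withdraw 15–50 mL at the chosen density, using more from thinner cultures. Chill the samples and centrifuge at 4,000 × g for 10 minutes at 4 °C. Store the pellets at −80 °C and retain the supernatants for ester analysis.
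4. Extract soluble protein and measure each pathway enzyme against peptide standards, in nanograms per microgram of soluble protein. Include a native carbon-fixation enzyme for comparison, remembering that its level can also vary.
5. Add the values within each operon and across the pathway. A large total can conceal one poorly expressed operon.
6. Compare the ranking with final ester titers, which take precedence in a disagreement. Where expression is low, look for plasmid loss or deletions.

The result describes enzyme supply during active growth, which is the state this process uses. A stationary sample would spend the only harvest on cells that had stopped making ester. If the chosen pathway is later moved into the chromosome, the comparison should be repeated in the integrated strains.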